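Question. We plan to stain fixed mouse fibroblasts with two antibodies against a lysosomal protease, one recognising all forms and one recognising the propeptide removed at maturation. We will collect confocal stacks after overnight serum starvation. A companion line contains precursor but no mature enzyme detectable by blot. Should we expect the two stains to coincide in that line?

Model answer. That expectation equates having a site with displaying it. Probes report only the sites that they can reach, so covered molecules look scarce. An abundant HIV envelope protein, for example, can barely stain when a sugar chain shields the antibody's target.

Here, folding or a partner might hide the propeptide in certain compartments. These would show total staining alone, and precursor would be mistaken for mature enzyme. For this protease, that is only a suspicion, but the stains need not coincide.

The companion line supplies the test. Verify it on a reducing blot, then stain and image it exactly like the fibroblasts, using at least three independent cultures. If it also has propeptide-negative vesicles, leave their isoform unassigned in both lines. If it has none, cleavage gains support, which a blot of isolated vesicles should then test.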